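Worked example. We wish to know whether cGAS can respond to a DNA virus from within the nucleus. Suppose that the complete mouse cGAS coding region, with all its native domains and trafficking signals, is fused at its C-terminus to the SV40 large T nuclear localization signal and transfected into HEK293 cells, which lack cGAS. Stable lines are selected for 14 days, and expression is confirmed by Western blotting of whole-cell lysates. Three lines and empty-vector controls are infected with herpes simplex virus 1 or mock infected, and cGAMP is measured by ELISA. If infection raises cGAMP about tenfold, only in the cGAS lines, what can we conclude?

Let's follow the protein. We have added an import signal, but it is still made in the cytoplasm and keeps its native export and membrane-association signals. Import takes minutes, so it may be mostly nuclear, but export and each mitosis can replenish a cytoplasmic pool. Our whole-cell blot cannot tell these pools apart.

How big must that pool be to matter? Roughly, suppose we have a million cGAS molecules per cell, with just 1% outside the nucleus. If a tenth of those meet DNA and each makes one cGAMP per minute, six hours gives about 400,000 molecules per cell. That is about 0.6 pmol per million cells before losses, comfortably within ELISA range. A tenfold rise over a low baseline could therefore come from a pool we would barely see by microscopy.

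Wouldn't the nuclear 99% swamp it? We have roughly 30 million nucleosomes per nucleus, and they bind cGAS tightly and hold it inactive. Even our overexpressed protein is unlikely to saturate them, so the free cytoplasmic pool could rival or exceed the free nuclear one.

Next we ask whether cytoplasmic DNA is available. HSV-1 normally delivers its genome at the nuclear pore, but some capsids break down early, and infection can release mitochondrial DNA. One 152 kb genome has room for thousands of cGAS molecules, so a little leakage is enough. Replicating nuclear viral DNA is far more plentiful and could also contribute, but the ELISA adds both sources together.

We can conclude that infection activates this cGAS construct, but not that it does so inside the nucleus. To test that, we would disable export and membrane binding, check that the enzyme still works, and verify its location by imaging and fractionation during infection. We would then compare it with a cytoplasm-restricted version at matched expression, and ask whether blocking viral genome entry into the nucleus abolishes the response.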